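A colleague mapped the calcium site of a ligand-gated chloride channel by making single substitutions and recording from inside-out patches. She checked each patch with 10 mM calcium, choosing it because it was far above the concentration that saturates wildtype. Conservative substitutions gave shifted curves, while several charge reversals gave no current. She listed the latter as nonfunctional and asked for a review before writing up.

The nonfunctional label is premature, because the check depends on the very site that was altered. Reversing a charge can move a calcium EC50 from micromolar to millimolar, or beyond the tested range. Strontium would share the problem, since it has a similar preference for oxygen ligands.

She needs the activator that best withstands the mutations, and wildtype potency will not identify it. On normal TMEM16A, cadmium has an EC50 near 1 mM, compared with about 1 µM for calcium. Nevertheless, millimolar cadmium opens mutants that are silent in 10 mM calcium or strontium, whether or not a cysteine was introduced. The reason is unsettled. It may need fewer ligands or use a separate site.

I recommend repeating the recordings as follows.

1. Unless these are TMEM16A single mutants, begin by screening chemically different ions. Cadmium blocks some channels, so continue with it only if it activates hers.
2. Dissolve CdCl₂ to about 10 mM in 140 mM NaCl and 10 mM HEPES, pH 7.2. Leave out EGTA and all other chelators.
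3. Test 10 µM to 10 mM at +60 mV on wildtype and the worst mutants. Stopping at 100 µM could miss activation altogether.
4. Fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. A curve that is still climbing gives only a lower bound on EC50.
5. On each experimental patch, complete the calcium series before applying cadmium. Verify that the current disappears on washing and does not occur in untransfected membrane.
6. Report cadmium-only responders as present and openable, with defective calcium activation. Leave patches with neither response unresolved, particularly if rundown is possible.

Cadmium current need not be maximal and does not demonstrate an intact calcium site. For the mapping itself, she should compare several substitutions per residue across all three ions. Ion-dependent shifts and severe charge-reversal effects would support direct coordination without proving it.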